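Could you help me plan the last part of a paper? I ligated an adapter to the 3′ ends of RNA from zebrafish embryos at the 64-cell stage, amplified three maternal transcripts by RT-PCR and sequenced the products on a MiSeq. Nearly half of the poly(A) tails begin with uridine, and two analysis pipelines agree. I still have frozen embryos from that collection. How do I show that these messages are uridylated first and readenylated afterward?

Use those embryos to test the uridine first. Libraries like yours can show U rivaling A at the start of the tail when other methods find little. Both pipelines read the same library, so they inherit its biases.

1. Prepare ribodepleted RNA-seq libraries from the 64-cell embryos, avoiding adapter-anchored, gene-specific PCR. Cloning your existing products would keep the ligation and PCR biases.
2. Collect reads crossing from UTR into tail, and verify each boundary against the genome.
3. For each transcript and method, divide the U count at each position by the number of tails reaching it. A few dozen junction reads per transcript can separate about half from a few percent.
4. Compare the presence, frequency and location of non-A bases separately, giving counts.

If the enrichment holds, look for U followed by A within single reads before proposing your order of addition. Otherwise, describe it as a possibly technical amplicon observation and leave out the mechanism. Evidence on this discrepancy is limited, and junction uridine can be real, so your embryos must settle it.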